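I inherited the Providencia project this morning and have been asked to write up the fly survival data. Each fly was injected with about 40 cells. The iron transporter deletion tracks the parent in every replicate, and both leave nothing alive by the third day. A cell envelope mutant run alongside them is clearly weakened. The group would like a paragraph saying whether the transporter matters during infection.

No fly survived the parent, so I may be looking at a saturated assay, small as 40 cells sounds. A modest defect could stay hidden in every replicate, and the envelope mutant only proves that I can see large ones. Before calling the transporter dispensable, I will dilute the parent threefold at a time until it kills 90–95%. Then I will compare the strains there and at triple that dose, with plated inocula, over 50 flies per group and log-rank tests. For now, I can write only that we detected no difference at 40 cells.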